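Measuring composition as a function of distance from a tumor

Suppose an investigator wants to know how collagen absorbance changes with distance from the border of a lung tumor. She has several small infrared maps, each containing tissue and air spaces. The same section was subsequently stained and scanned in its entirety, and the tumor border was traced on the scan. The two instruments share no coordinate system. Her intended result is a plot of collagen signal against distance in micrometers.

The distances are only as good as the placement of each map. A misplaced map still yields a curve, but the curve describes the wrong anatomy.

It is tempting to cluster both images and pick the position with the greatest mutual information (MI). Yet MI asks only whether labels predict each other. A collagen-rich cluster that falls on blank slide is predictive too, so regions with abundant glass can defeat the true location. Making glass a separate class leaves this reward intact. The score has to prefer that empty pixels meet empty pixels.

Begin by giving empty pixels the label 0. Find them in the map by thresholding integrated raw absorbance, since scattering correction disguises them as absorbing material. Find them in the scan by removing the estimated glass color in optical density space and selecting what is nearly white. With pixel sizes equalized, apply k-means to the remainder, trying eight clusters for spectra and ten for stain.

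For each trial position, obtain MI from the joint frequencies of all labels, including 0. Let b be the share of pixels empty in both images and m the share empty in just one. Then maximize the restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Keep a single logarithm base and take the last term as zero if b = 0. The starting value α = 0.25 deducts at most 0.42m bits, a soft penalty that tolerates imperfect masks and dictates no tissue correspondences.

When a full search is too costly, sample transformations coarsely and keep halving the intervals around the leaders, using the same images throughout. Registering the map against itself gives the peak width that sets each starting interval.

Trust a location once vessels and airways overlap, m is low, and varying α and the cluster counts does not move it. Lung needs particular care if air spaces cannot be recognized spectrally, because the penalty then discourages even correct placements over holes. The method has not been tested on adjacent sections or nonlinear distortion.

Only then should the investigator transform tissue pixels into scan coordinates, measure their distances to the border, and plot the collagen signal.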